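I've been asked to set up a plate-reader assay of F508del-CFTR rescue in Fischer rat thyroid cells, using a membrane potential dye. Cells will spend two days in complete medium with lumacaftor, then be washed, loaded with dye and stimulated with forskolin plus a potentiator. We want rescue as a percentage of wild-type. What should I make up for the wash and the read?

That wash swaps a complete medium for whatever I think to put back. Clean-up steps can remove things that cells rely on, and the cells then look feeble. Ultrafiltering serum to clear out vesicles does this: growth factors stay behind on the membrane, and stem cells grow poorly.

My wash could strip away phosphate in much the same fashion. I couldn't have guessed that ingredient, but in Ussing chambers these cells lose about three-quarters of their lumacaftor-rescued current without it, even when their culture medium contained phosphate. Wild-type holds up, so normalising wouldn't save me from underrating the drug. Whether a dye would show this needs checking.

I'll use a buffer with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄, at pH 7.4 and 37°C. The benefit needs sodium, so I'll make the chloride gradient with sodium gluconate. The first plate will carry both genotypes with and without phosphate, matched for potassium, chloride and pH. I'll compare only the CFTRinh-172-sensitive signal, since phosphate transport could itself shift the voltage.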